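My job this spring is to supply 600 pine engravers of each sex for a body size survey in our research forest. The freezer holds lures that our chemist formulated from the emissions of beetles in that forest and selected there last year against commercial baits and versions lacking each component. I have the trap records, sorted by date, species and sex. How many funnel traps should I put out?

Before scaling up from old counts, I should ask whether the bait suits these beetles. Trouble arises when a lure is based on another population, or on an assumption that the best-known component is needed everywhere. Then I would build blends from local emissions and try leaving that component out. But our lure came from this very population, and the omissions have already been tested here. I have no mismatch to fix, so I'll use the freezer stock and plan as usual.

First, I'll pull the records for the selected lure and total each trap's catch over the weeks I intend to sample. I'll count only confirmed pine engravers, since related beetles would inflate the estimate. A lost collection must not be entered as a zero.

Second, I'll calculate the mean catch per trap separately for males and females. I need equal numbers, so the scarcer sex sets the effort.

Third, I'll calculate traps needed as 600 divided by the mean catch per trap of that sex, rounding up. Abundance and weather change between years, so I'll repeat the calculation using the poorer trap positions to decide how many spares to prepare.

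Fourth, I'll check the lures' storage dates and seals, then hang the traps before flight begins, at least 15 m apart in stands with fresh signs of activity. I'll keep the same trap model and dispensers so that last year's rates remain a reasonable guide.

Fifth, I'll empty the cups weekly, replace lures on schedule, and identify and sex the beetles before anyone measures them. I'll also tally predators to see how many we are removing.

Finally, I'll compare the running totals with last year's at the same stage of flight. If the scarcer sex is falling behind, the spare traps go out with the same bait.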